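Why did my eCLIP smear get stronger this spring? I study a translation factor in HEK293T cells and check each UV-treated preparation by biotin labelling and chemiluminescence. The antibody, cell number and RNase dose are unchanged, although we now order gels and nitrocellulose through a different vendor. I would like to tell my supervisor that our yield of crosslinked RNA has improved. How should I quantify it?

First find out how much of the smear appears without UV. Some nitrocellulose products keep more non-crosslinked RNA than others, so your purchasing change could brighten the blot without improving yield. This can happen even with a membrane that carries less contaminating RNA itself.

Immunoprecipitate from equal amounts of irradiated and untreated cells, label both, and run the pair in duplicate so that you can transfer it to the old and new products. Measure your usual cutting window at a common unsaturated exposure and remove local background. On each membrane, irradiated minus untreated estimates the UV-dependent yield, while untreated divided by irradiated estimates the background share.

A share slightly under one in ten is typical, and one in five or worse sometimes occurs and merits investigation. These are loose guides drawn from few products. If the untreated signal drops on your old stock, that points to retention.

Even then, your libraries may well be fine, because this background seldom shifts eCLIP enrichment much. Before discarding anything, sequence from both membranes and check whether peak enrichments over size-matched input match about as well as your replicates do.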